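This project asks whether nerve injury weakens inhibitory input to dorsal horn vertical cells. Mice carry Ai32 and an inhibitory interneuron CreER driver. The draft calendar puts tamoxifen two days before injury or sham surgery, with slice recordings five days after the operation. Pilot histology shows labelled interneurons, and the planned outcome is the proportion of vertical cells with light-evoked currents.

We will move tamoxifen to at least three weeks before recording, equally in both groups. After only one week, fluorescent interneurons may barely depolarize, making intact connections look absent. Because this timing rests on one line, we will track our own photocurrents against days since induction (500 ms light, −70 mV).

Mature expression does not ensure that cells follow trains. In each group, we will measure spike probability and jitter from rest at 0.1, 2 and 10 Hz under the mapping light. Negative recordings will count only at rates with verified presynaptic firing.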